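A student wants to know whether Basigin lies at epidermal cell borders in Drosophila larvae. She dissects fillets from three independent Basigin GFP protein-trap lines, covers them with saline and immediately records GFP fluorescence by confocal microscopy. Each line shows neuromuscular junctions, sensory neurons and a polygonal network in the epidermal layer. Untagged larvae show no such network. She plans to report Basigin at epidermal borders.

**1. When does a fillet give a misleading answer about epidermal Basigin?**

Trouble arises when tissue is fixed before rat anti-Basigin is applied. The epidermis can appear negative although neurons and junctions label strongly, which makes those structures unreliable controls. In that setting, the remedy is to apply the primary live for 15 minutes, then fix and use Tween-20 in place of Triton X-100.

**2. Does that concern apply to her images?**

It does not. She records the tag's own fluorescence in fresh tissue, so there is neither a fixation step nor any antibody binding that could fail. She has no staining order or detergent to change.

**3. How should she proceed?**

She should compare tagged and untagged larvae at matched settings, confirm the network's depth in her stacks, and report the border localization as planned. Tags can alter localization, so she should state that she observed tagged Basigin. Agreement among independent traps makes an artifact of one insertion unlikely, and the untagged larvae argue against autofluorescence.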